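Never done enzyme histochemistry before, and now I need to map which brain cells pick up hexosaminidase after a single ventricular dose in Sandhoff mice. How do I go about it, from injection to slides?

I would stain lightly fixed cryosections for activity, then identify the cells by immunofluorescence. Practise first on wild-type and untreated Sandhoff brain, which should be positive and nearly blank, respectively.

- Inject 20 to 50 µg in 5 µl over ten minutes, 0.3 mm behind bregma, 1 mm lateral and 2.5 mm deep. Wait five minutes before withdrawing.
- Collect three mice each at one, three and seven days, plus vehicle controls. An early harvest alone may show mostly perivascular enzyme and miss neuronal uptake.
- Perfuse with PBS, then 4% paraformaldehyde. Post-fix cold for only two hours, since overfixation destroys activity, as does paraffin processing.
- Sink the brains in 30% sucrose, freeze and cut at 20 µm.
- Incubate with about 0.5 mM naphthol AS-BI N-acetyl-β-D-glucosaminide and freshly hexazotized pararosaniline near pH 5 at 37 °C. Check for red product every half hour, stopping all slides, including controls, together.
- Rinse, counterstain lightly with methyl green and mount.

On adjacent sections, pair an antibody against your enzyme with NeuN, GFAP, Iba1, Olig2 or CD31. Confocal overlap with LAMP1 shows that it reached lysosomes. If the red stain is weak, try overnight X-GlcNAc, which gives a blue product.

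Neither substrate distinguishes HexA from HexB, so if that matters, assay unfixed tissue from extra mice with MUGS.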